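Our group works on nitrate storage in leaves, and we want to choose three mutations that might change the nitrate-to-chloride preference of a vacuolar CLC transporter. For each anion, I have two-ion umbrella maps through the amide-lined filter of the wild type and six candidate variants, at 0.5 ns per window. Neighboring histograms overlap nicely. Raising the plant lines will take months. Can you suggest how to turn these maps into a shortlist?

Hold off on subtracting well depths, because the differences may reflect which way a side chain happened to point. In the bacterial relative CLC-ec1, F357 coordinates anions through its backbone, and the rotamer of its outward-facing ring governs whether two ions bind stably. Left free in short windows, such a torsion can hide a bound state and cause errors of several kcal/mol, enough to reorder your candidates. Positional overlap cannot detect this.

Work through the following for the wild type, then for the variants.

1. Inspect every filter residue's side-chain angles, window by window, even where only its amide meets the anion. Note infrequent flips and occupancy-dependent shifts. Leave angles that flip many times per window alone. Do not assume the equivalent phenylalanine is responsible, since the case for it comes largely from one protein and force field.

2. Make one map per rotamer for each anion. This is the step your ranking most depends on. Apply the gentlest dihedral restraint that prevents flips, identically across windows. Separate axial biases on the ions, 0.5 Å apart at 20 kcal/mol/Å², are reasonable. Never pool rotamers in WHAM.

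3. Obtain torsional free energies with zero, one and two anions held in the filter. Begin with 10° windows at 20 kcal/mol/rad², and strengthen them across unsampled barriers. Scans begun from different rotamers must match before you trust them.

4. Keep the maps labeled by rotamer, as each has an arbitrary offset. Merge them through W(z) = −kT ln Σₛ pₛ exp{−[Wₛ(z) − Wₛ(z₀)]/kT}, where Wₛ is map s corrected for the restraint's within-basin bias and pₛ is that rotamer's population with the ions at reference positions z₀. Alternatively, sample the torsion as a third biased coordinate.

5. Verify that each occupancy pulls the torsion toward the rotamer that stabilizes it.

Reference each merged map to anions in bulk water, and shortlist variants whose selectivity shifts exceed the scatter between independent repeats.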